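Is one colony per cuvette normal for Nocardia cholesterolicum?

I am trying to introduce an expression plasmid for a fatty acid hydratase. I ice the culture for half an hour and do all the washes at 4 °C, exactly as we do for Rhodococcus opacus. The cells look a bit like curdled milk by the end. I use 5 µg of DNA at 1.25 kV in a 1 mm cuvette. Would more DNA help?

Change the wash temperature first. That curdling is clumping, which cold can trigger in this species and which probably keeps plasmid away from most cells. Skip icing the culture, harvest at 15 °C, and use room-temperature solutions for three water washes and one 10% glycerol wash. Chill only the final suspension and pulse promptly. The evidence is limited to one strain, so confirm it by splitting a culture between both temperatures, matching density and final chilling, and comparing clumps and colonies. Let your cells' dispersion decide, whatever suits Rhodococcus.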